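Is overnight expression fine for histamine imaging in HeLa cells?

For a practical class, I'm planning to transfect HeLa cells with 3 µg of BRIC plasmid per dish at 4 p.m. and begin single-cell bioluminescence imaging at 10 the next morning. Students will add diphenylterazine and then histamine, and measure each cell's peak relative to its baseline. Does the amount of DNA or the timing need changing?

Neither needs changing. Your schedule gives 18 hours of expression, which suits this sensor at that amount of DNA.

Those same numbers would be a concern with Orange CaMBI 110. HeLa cells given 3 µg of that plasmid already contain fluorescent puncta at about 18 hours. Punctate cells give off little light with furimazine and fail to respond when stimulated, so leaving a faint dish to express for longer can be the wrong move. You are using BRIC, which shows no puncta under these conditions and gives larger responses as well. The cause of the other sensor's puncta is still open, but your decision doesn't depend on it.

The class can follow the ordinary routine.

1. Transfect at 4 p.m. with 3 µg per dish, and return the cells to the incubator overnight.
2. At 10 a.m., replace the medium with your usual imaging buffer, and focus on a field of healthy, well-attached cells.
3. Add diphenylterazine to 40 µM, the working concentration for BRIC in HeLa cells.
4. Shut out room light, choose an exposure that shows individual cells, and record a baseline. Keep the camera settings fixed from then on, so that frames can be compared.
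5. Add your usual dose of histamine while recording continues. Pipette gently so that the field doesn't shift, and keep going until the peak has passed.
6. Outline each cell, and subtract the signal of a cell-free area from its trace.
7. Divide each corrected peak by that cell's corrected mean baseline. This gives the fold response, and subtracting one gives the fractional change.

There is no call to cut the DNA, bring the class in earlier, or add a pilot time course for aggregation. Keep the 3 µg transfection and start at 10 as planned.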